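"Washed before injection" sounds like a guarantee that culture conditions no longer matter. However, human natural killer cells given cytokines right up to harvest can cause severe weight loss in irradiated mice expressing human IL-15, probably because they remain activated. A few days of cytokine-free culture beforehand can avert it.

"Equal cell numbers" offers similar false comfort. When bacteria transfer DNA into the diatom Phaeodactylum, diatoms previously grown with a little rich broth produce more colonies than the same number grown without it, perhaps through altered physiology. Neither washing nor counting cancels the way that cells were raised.

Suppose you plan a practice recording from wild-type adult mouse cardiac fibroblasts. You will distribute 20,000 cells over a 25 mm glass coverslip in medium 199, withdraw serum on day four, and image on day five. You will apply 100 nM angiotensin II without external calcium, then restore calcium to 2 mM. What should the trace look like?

Serum withdrawal, like the wash or the count, standardises only the last stage. The cells will still bear the effects of their earlier growth, which here starts at about 40 cells/mm². At such densities they become myofibroblast-like within about five days. Expect a weak release peak and little or no rise when calcium returns, which you could easily mistake for failed perfusion.

The cause is unknown, and there is no established recovery period like that for killer cells. Keep local density above about 300 cells/mm² from seeding onward, treating this as a working target based on limited evidence.

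1. Pre-plate the cells in a flask for 24 hours, then trypsinize, wash and resuspend at 1,000 cells/µL.
2. Place 10 µL on a dry coverslip, keeping the drop within 6 mm.
3. Allow one to two hours in a humidified incubator, then gently add 1–2 mL of medium.
4. Replace serum with 0.01% bovine serum albumin at least 24 hours before imaging.
5. Record from small regions inside individual cells in the dense patch, avoiding its rim.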